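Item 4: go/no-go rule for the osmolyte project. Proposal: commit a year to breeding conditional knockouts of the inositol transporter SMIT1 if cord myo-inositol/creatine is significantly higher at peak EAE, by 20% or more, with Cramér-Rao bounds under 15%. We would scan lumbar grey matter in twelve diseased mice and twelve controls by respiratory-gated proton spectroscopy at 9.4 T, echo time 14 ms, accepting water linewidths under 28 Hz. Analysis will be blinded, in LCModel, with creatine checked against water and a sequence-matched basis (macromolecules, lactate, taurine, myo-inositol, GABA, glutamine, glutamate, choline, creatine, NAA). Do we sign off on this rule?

What the scan records is a set of overlapping proton resonances, which LCModel divides among the compounds it is given. The rule treats the share labelled myo-inositol as the real compound, then stakes a year of breeding on its rise.

Several steps in between are well protected. Checking creatine against water should expose a falling denominator, though oedema can shift water somewhat. Gating limits motion, blinding limits analyst bias, and the macromolecule term covers the broad background at 14 ms. But can anything else be counted as myo-inositol?

Glycine can, and it is missing from the basis. Its singlet near 3.55 ppm lies within the strongest myo-inositol signals, at about 3.52 and 3.61 ppm. At 9.4 T, a 28 Hz linewidth is 0.07 ppm, enough to merge them. Omitting glycine may be tolerable in much of the brain, but it is a major inhibitory transmitter in lumbar grey matter and is abundant there.

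Would the error cancel between groups? Only if glycine and the fitting behaviour stayed constant, which cannot be assumed in an inflamed, paralysed cord. A rise in glycine could inflate apparent myo-inositol, while a fall could hide a real increase. The other inositol resonances constrain the fit somewhat, but the one near 4.05 ppm is weak and vulnerable to residual water.

Nor do Cramér-Rao bounds under 15% settle this. They estimate precision assuming the model is right, so a biased fit can pass. Simply adding glycine helps, but at these linewidths the two estimates may still trade off against each other.

We should not sign off as written. Add glycine to the basis, and collect lumbar grey matter from the same mice straight after scanning for a chromatographic mass spectrometry assay that measures myo-inositol separately from glycine. If that assay confirms a significant rise of at least 20%, start breeding. If it does not, hold the knockouts whatever the spectral ratio says.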